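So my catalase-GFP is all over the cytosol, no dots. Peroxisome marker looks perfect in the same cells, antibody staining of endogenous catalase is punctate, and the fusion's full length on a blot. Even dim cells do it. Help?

If GFP is on the C-terminus, it's almost certainly masking catalase's targeting signal (PTS1), which PEX5 only recognises at the very end of the protein. Your controls argue against faulty peroxisomes, cleavage or overexpression.

1. Reclone as GFP-catalase, using monomeric GFP and a short flexible linker. Keep catalase's native end, followed immediately by a stop codon.
2. If GFP must stay C-terminal, add a strong canonical PTS1 after it, though this won't report native catalase import.
3. If GFP is already N-terminal, sequence the end for a missing stop or extra vector residues.

Image low expressers against your marker at 24 to 48 hours. Catalase imports inefficiently, so some haze is normal, and brief digitonin permeabilisation before fixing can reveal hidden dots.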